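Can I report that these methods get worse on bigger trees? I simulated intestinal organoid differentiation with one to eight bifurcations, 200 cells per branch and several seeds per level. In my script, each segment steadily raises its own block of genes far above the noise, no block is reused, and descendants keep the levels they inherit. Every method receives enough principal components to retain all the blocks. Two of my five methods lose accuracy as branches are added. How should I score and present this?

Yes, you can read that as declining performance on larger trees.

Such a reading becomes doubtful when a simulator lets new branches wander back towards earlier ones, as Splatter's paths mode can. Bigger trees then contain more accidental contacts between non-adjacent segments, and those contacts get mistaken for an effect of complexity. Your segments each raise a separate gene block and retain inherited expression, so every branch leaves in a new direction and cannot fold back. Your components preserve those directions. Go ahead with ordinary scoring.

1. Compare inferred and true branch labels using normalized mutual information. A common form is NMI = 2I/(H₁ + H₂), where I is the mutual information between the labellings and H₁ and H₂ are their entropies. It penalizes both chopping one branch into pieces and lumping several together.

2. Take the cells on the longest true route from root to tip. Use only these for pseudotime scoring, because cells on parallel branches have no comparable order.

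3. Among those cells, count the pairs ordered correctly, C, and the pairs reversed, D, leaving out ties. Report gamma = (C − D)/(C + D). A value of one means that all counted pairs agree, and zero means that agreements and reversals balance.

4. Draw each score against the number of bifurcations, with one line per method and the spread across seeds. Use separate panels, since a method can order cells well while assigning branches poorly.

5. State the software versions, settings, number of components and fixed number of cells per branch.

If the drop is clearly larger than the variation between seeds, say that those two methods lose accuracy on increasingly branched, well-separated trees under your simulation model. A general recommendation would need support from other simulators, but your design supports the statement you want to make.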